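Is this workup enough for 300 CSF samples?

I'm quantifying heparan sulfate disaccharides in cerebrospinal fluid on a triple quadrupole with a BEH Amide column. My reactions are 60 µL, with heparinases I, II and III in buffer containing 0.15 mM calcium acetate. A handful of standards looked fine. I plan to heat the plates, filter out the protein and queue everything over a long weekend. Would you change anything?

Yes. After digestion and before heating, add 3.2 µL of 50 mM EDTA per well, calibrators and blanks included, for 2.5 mM final. Heat handles the enzymes, but EDTA is there for your column. Without it, calcium-containing digests reportedly degrade BEH Amide separation fast, letting isomers overlap and read high. Filtering won't remove free calcium. This is just one lab's observation, so watch isomer resolution in a pooled control across the weekend. Also, use regenerated cellulose filters, since polyethersulfone and polypropylene plates can bleed PEG-like polymers.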